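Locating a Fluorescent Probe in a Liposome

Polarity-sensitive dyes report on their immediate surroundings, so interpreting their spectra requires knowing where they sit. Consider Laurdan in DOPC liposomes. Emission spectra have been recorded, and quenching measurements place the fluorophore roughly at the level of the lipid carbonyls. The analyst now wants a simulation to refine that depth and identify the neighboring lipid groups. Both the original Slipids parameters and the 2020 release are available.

First establish where each release puts the two esters in a dye-free bilayer. Run both with identical settings, plot each ester's density, and calculate Δz = |z(sn-2)| − |z(sn-1)| from their mean distances to the bilayer center. The sn-1 ester should be deeper, making Δz positive beyond its block-averaged uncertainty.

Next, compute S = ⟨3cos²θ − 1⟩/2 for every hydrogen, with θ measured between its C–H bond and the bilayer normal. Average the absolute deviations from NMR separately for each chain and for the headgroup with glycerol. At sn-1 C2 and C3, flag differences above 0.02 between hydrogens sharing a carbon.

Selecting by headgroup agreement alone can displace the very landmarks used to locate the dye. In POPC, the 2020 release improves the headgroup but levels the esters, splits those hydrogens and roughly quadruples the sn-1 error. Area per lipid barely responds.

The original is therefore the starting choice, though its glycerol contacts remain uncertain. Evidence is limited to POPC at one temperature, and the ester offset rests on structural reasoning, so let the DOPC checks decide.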